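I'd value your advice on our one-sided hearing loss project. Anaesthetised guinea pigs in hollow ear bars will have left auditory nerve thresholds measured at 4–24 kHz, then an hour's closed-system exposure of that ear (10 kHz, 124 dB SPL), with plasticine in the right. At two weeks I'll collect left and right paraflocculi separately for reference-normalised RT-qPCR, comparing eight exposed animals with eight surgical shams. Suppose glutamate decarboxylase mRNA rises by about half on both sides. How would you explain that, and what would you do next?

A change on both sides first raises the question of whether the right ear was also injured. Closed delivery and a plugged opposite ear should attenuate a 10 kHz tone by roughly 40–60 dB, allowing for skull conduction. That leaves about 65–85 dB for an hour, whereas lasting damage would probably require around 100 dB or more. Barring a gross leak, the lesion should be unilateral.

Anaesthesia and surgery could also alter expression on both sides, but the shams share these, so they are unlikely to explain a 50% difference two weeks later.

A unilateral lesion need not have unilateral central effects. Auditory information crosses extensively from the brainstem onwards, and the paraflocculus receives it through routes including the auditory cortex and pontine nuclei. Altered input from one cochlea can therefore reach both paraflocculi.

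The likeliest explanation is a bilateral central response to one-sided acoustic trauma, plausibly a compensatory increase in GABA synthetic capacity in Purkinje cells or inhibitory interneurons. The mRNA alone does not establish stronger inhibition or tinnitus. The next step is to localise the increase by in situ hybridisation, distinguishing Gad1 from Gad2, and check that GAD protein follows. Terminal thresholds in both ears would relate expression to the left-sided loss and document the expected normal right ear. A time course and parafloccular recordings could then test whether inhibition actually changes.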